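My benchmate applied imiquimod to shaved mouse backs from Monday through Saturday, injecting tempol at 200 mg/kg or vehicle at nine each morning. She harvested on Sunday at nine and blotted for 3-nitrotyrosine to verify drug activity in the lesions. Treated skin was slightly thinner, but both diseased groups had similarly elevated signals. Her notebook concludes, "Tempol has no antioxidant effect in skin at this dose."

The conclusion does not follow from a Sunday harvest. Tempol's suppression of skin nitrotyrosine appears within half an hour and is gone a day later, although the lesions can still benefit. She should repeat the experiment, measuring thickness on Sunday before giving one more tempol or vehicle injection. Each mouse should be euthanized 30 minutes after its own injection, with the skin frozen at once. A weaker signal than vehicle would then support activity in the tissue. She should report that interval without calling it the peak, which remains unknown.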